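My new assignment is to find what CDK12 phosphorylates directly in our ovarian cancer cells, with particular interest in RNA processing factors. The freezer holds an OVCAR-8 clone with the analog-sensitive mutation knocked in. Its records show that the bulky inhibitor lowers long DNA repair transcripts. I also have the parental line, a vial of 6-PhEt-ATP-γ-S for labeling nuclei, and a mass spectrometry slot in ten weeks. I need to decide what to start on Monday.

I am tempted just to expand the clone, but its records only tell me that I can switch CDK12 off. Native amounts might label so weakly that I miss polymerase II itself. That could reflect scarce enzyme or already occupied sites. I cannot tell which, and freeing sites with inhibitor is unproven.

So Monday's job is to start expressing tagged CDK12-AS in the clone. Before any harvest, I want an immunoblot showing more kinase and a pulldown showing that it binds cyclin K. I can hope for a few times as many sites, but the evidence is slim, so I will carry the original clone alongside. If it gives strong specific signal and known substrates, I can drop the construct.

I need two replicates at minimum, with roughly 1 mg of nuclear protein in each. My negatives will be parental nuclei plus analog and overexpressing nuclei plus regular ATP.

The cells get 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors. I will Dounce them, pellet through 30% sucrose (1,000 × g, 10 minutes) and wash three times. The nuclei then go into 2 mL of the same buffer containing 0.5 mM MnCl₂ and 100 µM analog, with no ATP or GTP, and rotate at 30°C for two hours before pelleting.

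My checkpoint is a thiophosphate ester blot of aliquots alkylated with p-nitrobenzyl mesylate. Once the extra kinase visibly strengthens specific labeling, I will digest, enrich and submit. A site counts only if every replicate has it and no negative does. I will look for polymerase II in its noncanonical repeats, since trypsin cannot cut the consensus ones.

Some hits could be overexpression artifacts. I will compare them with phosphoproteomics of the inhibited original clone, adding a CDK12/13 inhibitor to cover redundancy, and try the best with purified kinase. Proteins I fail to see remain possible substrates.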